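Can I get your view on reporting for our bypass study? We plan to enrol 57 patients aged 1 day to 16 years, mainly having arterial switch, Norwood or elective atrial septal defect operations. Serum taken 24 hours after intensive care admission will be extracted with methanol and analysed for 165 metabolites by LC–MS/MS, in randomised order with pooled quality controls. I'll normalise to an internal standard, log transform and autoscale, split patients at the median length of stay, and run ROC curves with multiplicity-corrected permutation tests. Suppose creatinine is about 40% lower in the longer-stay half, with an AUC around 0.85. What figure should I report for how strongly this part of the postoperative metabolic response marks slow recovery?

I wouldn't report 0.85 as a measure of the postoperative response, because it probably mostly reflects age. Your longer stays will be largely Norwood and switch neonates, while the shorter stays will be older children having septal defects closed. Once maternal creatinine clears, babies have much lower levels than more muscular older children, which could plausibly explain the whole 40%. The direction is telling, too, since kidney injury should raise creatinine in slow recoverers. Autoscaling and permutation tests won't remove that confounding. I'd use change from preoperative creatinine and report what it adds beyond age and operation, with a confidence interval. With 57 patients and little age overlap, that may be inconclusive.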